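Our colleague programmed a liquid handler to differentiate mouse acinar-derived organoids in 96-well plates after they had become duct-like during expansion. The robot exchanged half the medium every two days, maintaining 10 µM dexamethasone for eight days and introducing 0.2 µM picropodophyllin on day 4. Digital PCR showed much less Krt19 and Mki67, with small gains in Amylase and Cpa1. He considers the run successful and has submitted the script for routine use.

The dosing order needs revision before this script is adopted. Both compounds help launch acinar redifferentiation, yet after day 4 dexamethasone depresses Amylase and Cpa1, and picropodophyllin depresses at least Amylase. His program delivers both during that sensitive period. Losing Krt19 and Mki67 offers little reassurance, because cells can shed ductal features and stop dividing without maturing well.

Move picropodophyllin to the start, dispensing it with dexamethasone at the existing concentrations on days 0 and 2. On days 4 and 6, draw from a separate trough of base containing neither drug. Make those exchanges complete, since one half change would leave about 5 µM dexamethasone behind. Harvest on day 8.

For validation, include columns receiving base alone, the revised program and both drugs continuously. Sample on days 0, 4 and 8, divide Amylase and Cpa1 copies by reference gene copies, and choose the program by the late increase. The evidence for this timing rests on limited material, so he should measure the gain in organoids from several mice.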